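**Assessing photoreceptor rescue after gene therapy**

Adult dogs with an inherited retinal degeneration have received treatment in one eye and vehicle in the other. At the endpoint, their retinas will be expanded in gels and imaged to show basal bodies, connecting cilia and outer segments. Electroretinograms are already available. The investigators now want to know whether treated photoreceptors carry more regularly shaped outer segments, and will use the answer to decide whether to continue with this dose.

That decision depends on how the eyes are fixed. The 15 minutes in 4% paraformaldehyde customary for mice leaves canine outer segments fragmented and distended. Such damage can resemble disease and conceal a rescue, even while the cilia appear normal.

Fix every eyecup, including healthy controls, for **3 hours in 4% paraformaldehyde and a further 24 hours in 2%**. Only then punch the retina, and keep it unfrozen. Anchor and gel the tissue, retaining the full 90-minute SDS denaturation at 95°C. Expansion remains about fourfold.

Before scoring treatment, stain healthy retina for rhodopsin and cone arrestin and compare it with an unexpanded section. Breaks or bulges found only after expansion point to processing damage. Repeat this check in affected retina, since support for the schedule is limited and rests on visual assessment.

Next, calculate each gel's expansion as final diameter divided by initial diameter, so that differences between gels are not read as swelling. Finally, compare matching regions of treated and vehicle eyes with the scorer masked to treatment.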